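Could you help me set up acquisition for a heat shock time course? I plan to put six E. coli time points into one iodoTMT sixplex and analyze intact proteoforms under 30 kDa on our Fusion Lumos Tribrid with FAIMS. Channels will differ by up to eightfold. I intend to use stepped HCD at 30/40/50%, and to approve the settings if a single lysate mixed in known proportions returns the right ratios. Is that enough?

No, because that test examines only the proteoforms that yield ratios. Those can be close to correct while about three quarters of your cysteine-containing identifications lack at least one reporter. The leading explanation is that sequencing energies detach reporters poorly from whole proteins, with a possible further contribution from faint reporters being harder to see without their own scan.

Here is what I would do.

1. Trigger two MS2 scans on every precursor.
2. Set the first to CID at 25% normalized collision energy, and identify the proteoform from it.
3. Set the second to HCD at 80%, and read the six time points from it.
4. Accept a time profile only when the proteoform contains cysteine and all six reporters appear. Proteoforms without cysteine have no label.

Your identification list will shrink by around 30%, but you will have about twice as many complete profiles, covering some 60% of cysteine-containing identifications. Approve settings by the number of complete profiles, and run the time course with both scans.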